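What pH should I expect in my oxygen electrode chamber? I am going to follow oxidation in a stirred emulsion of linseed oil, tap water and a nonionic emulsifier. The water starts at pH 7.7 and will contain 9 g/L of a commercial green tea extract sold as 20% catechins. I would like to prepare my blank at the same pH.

Most people would calculate from the catechin pKa, near 8, and settle on pH 6 to 7. That can be two or more units too high, because it ignores the other 80% of the powder. Suppliers may add acid to stabilise catechins, and a little can exhaust tap water's bicarbonate.

Provisionally expect a little above pH 4. Evidence across brands is thin, so dissolve your own powder at 9 g/L in the same water, measure it, and acidify your blank to match that reading.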